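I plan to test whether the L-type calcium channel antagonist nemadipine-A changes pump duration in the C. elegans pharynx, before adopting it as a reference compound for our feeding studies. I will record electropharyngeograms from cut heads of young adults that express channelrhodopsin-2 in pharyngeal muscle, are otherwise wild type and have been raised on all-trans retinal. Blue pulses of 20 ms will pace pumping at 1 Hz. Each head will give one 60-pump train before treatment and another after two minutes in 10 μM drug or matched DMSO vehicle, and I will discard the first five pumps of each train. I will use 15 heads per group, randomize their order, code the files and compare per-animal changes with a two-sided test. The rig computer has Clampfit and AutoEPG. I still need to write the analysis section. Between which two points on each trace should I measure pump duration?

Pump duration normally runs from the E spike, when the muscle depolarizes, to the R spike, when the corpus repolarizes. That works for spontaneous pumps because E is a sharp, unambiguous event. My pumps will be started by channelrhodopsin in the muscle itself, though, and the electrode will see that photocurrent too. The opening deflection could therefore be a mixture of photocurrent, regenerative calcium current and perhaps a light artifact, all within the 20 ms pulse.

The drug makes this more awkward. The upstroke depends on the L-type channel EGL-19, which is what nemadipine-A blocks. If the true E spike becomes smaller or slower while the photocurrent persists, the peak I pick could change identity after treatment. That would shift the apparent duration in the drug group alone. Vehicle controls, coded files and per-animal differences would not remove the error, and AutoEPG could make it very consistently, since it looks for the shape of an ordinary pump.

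I can handle that by inspecting the coded traces in Clampfit and marking the E peak that follows the initial photocurrent. The endpoint could hide a larger error, though. What is the rest of the pharynx doing when the corpus repolarizes? The terminal bulb is still contracting, and it repolarizes later, at the small r spike. Any drug effect on that final stretch would be invisible to a measurement that stops at R, however precisely I placed the start.

My analysis section will therefore define pump duration as E to r, with r marked by hand in the same pass, and give E to R separately as corpus timing. Findings from different labs are mixed on whether the endpoint changes the answer, so I will check by comparing the drug's effect on both intervals against vehicle.

If r is too often unreadable, I will film the grinder in paced animals, timing movement onset to maximal displacement, before claiming that nemadipine leaves pump duration unchanged.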